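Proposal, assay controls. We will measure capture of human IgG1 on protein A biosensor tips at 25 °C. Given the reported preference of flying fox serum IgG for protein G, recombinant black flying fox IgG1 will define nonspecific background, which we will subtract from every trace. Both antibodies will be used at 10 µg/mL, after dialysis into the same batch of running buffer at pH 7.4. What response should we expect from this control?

Review. A buffer mismatch would be the customary objection to such a subtraction, but dialysing both samples into the running buffer deals with it.

My concern is that a single purified component has been assigned a property observed in a heterogeneous sample. Such a sample can bind something poorly overall while one of its constituents binds well. A preference is also weaker evidence than the absence of binding that a blank requires.

The heterogeneous sample here is serum, with potentially several subclasses, and the constituent is IgG1. I expect your control to give a real binding response. Subtracting it would understate human IgG1 capture, and you might decide that good tips were faulty.

Recombinant black flying fox IgG1 binds protein A well enough to be purified on it, as it can be on protein G. Differences among subclasses could account for the serum result, but that explanation remains untested. Purification also doesn't tell us how large the response will be on your tips.

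Please withdraw this antibody as the blank. Choose a replacement by its own subclass and its protein A contact residues at the CH2–CH3 junction, and verify it against a buffer-only tip. Run the bat IgG1 once as a test sample, where it should rise clearly above that baseline.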